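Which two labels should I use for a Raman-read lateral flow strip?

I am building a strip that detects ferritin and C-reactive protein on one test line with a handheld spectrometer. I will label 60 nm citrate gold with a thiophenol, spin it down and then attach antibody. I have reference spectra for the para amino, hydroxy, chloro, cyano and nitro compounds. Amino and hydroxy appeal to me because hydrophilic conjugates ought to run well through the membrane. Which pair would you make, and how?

Rank the compounds by the Hammett constant σp of their substituents before you compare spectra. Your order is nitro (0.78), cyano (0.66), chloro (0.23), hydroxy (−0.37) and amino (−0.66). Shortlist the strongly positive ones.

Your gold has to survive as a suspension before it ever meets a membrane. It stays dispersed through negative surface charge, which thiols weaken as they displace citrate. Electron-withdrawing groups limit that loss. Hydroxy and amino are electron donors, so expect them to precipitate the gold quickly, however hydrophilic they are.

Next, choose distinguishable bands within the shortlist. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ are well separated, provided your handheld reaches the cyano band. If it does not, try trifluoromethyl (0.54) and check its overlap with nitro using single-tag spectra.

Prepare each tag freshly:

1. Bring 1 mL of colloid, containing 2.6 × 10¹⁰ particles, to 2 mM borate at pH 8.5.
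2. Add 2 µL of 2 mM reporter in acetonitrile. Include dithiobis(succinimidyl propionate) if you want covalent antibody attachment.
3. Vortex, then rotate for five minutes at room temperature.
4. Centrifuge for ten minutes at about 5,500 rpm, adjusted for your rotor.
5. Resuspend in 1 mL of 2 mM borate.

Judge stability only now, since a marginal coating can look fine until it is spun. The suspension should be red, with absorbance near 539 nm matching uncoated gold handled identically. Violet liquid or black sediment means failure. Favour a zeta potential close to the uncoated value of about −50 mV. Sizing alone misses aggregates that have settled, and drying for electron microscopy creates new ones.

The ranking rests on few compounds. Trouble begins around σp = −0.2, but that may move with dose, pH or particle size, so repeat the checks whenever you change them.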